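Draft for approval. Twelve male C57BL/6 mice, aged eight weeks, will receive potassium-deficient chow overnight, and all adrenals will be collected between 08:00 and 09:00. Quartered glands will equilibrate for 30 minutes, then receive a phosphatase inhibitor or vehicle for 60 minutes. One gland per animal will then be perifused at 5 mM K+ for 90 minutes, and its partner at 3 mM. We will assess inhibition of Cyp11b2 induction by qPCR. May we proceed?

Comments. The adrenal's daily rhythm would ordinarily be a concern, but the fixed collection hour deals with it. What the draft never establishes is that its one category of animal supplies tissue that can be stimulated. Narrowing a cohort is attractive because it can reduce variation, but it can also exclude the very individuals in which the effect occurs. A test of suppression then comes out negative however good the drug is.

Restricting this cohort to males is likely to do just that. Their fragments give about 1.0-fold Cyp11b2 expression with this stimulus, even though intact males respond to dietary potassium. The observation has limited support and no known mechanism, but it means that both arms would probably be flat and the inhibitor written off. Female fragments roughly double the transcript, so please revise as follows.

1. Substitute eight-week-old C57BL/6 females, about six per treatment.
2. Retain the overnight diet, below 0.02% potassium, noting that its separate contribution is untested.
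3. Run vehicle alone first, and confirm a shift of about one cycle between paired glands. If it is absent, verify sex and diet before raising potassium or extending the exposure.
4. Add a 10 nM tacrolimus arm, in which induction should disappear.
5. Continue all treatments through stimulation, and compare ΔΔCt between the inhibitor and vehicle groups of females.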